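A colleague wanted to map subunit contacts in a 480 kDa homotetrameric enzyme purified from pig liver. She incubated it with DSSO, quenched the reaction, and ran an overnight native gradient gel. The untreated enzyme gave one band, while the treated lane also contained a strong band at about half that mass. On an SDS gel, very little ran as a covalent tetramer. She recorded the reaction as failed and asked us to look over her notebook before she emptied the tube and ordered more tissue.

She should keep the tube until she has run size-exclusion chromatography (SEC). A DSSO-treated complex can come apart during native electrophoresis while remaining whole in solution. Modified lysines may weaken a contact that the reagent never bridges, allowing a long run to separate the halves. That explanation is untested, and nobody knows how common the effect is, so her dimers could still be real.

Her gel comparison is a provisional first step. The work should continue as follows.

1. Choose a column that resolves 480 kDa from 240 and 960 kDa. Run treated and untreated enzyme on it at similar concentrations in physiological buffer. The untreated peak is the reference, since shape influences elution. If that control itself dissociates, use another solution measurement at the working concentration.
2. If the profiles match, collect the treated peak for digestion, even if it splits again on a native gel. If larger or smaller species appear, keep only well-resolved tetramer fractions. Discard the batch only if too little is recoverable.
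3. Run reducing and nonreducing SDS gels beside untreated enzyme to tell cross-links from disulfides. A faint covalent tetramer is acceptable. The contact between dimers may be small or lack lysines, and more DSSO cannot supply missing residues.
4. Digest monomer and oligomer bands separately. Links in the reduced monomer lie within a subunit. Assign a link between subunits only when extracted ion intensities confirm its absence from the monomer, because searches often miss peptides that are present.
5. Map the links onto any available structure. Most alpha carbon distances should be within about 26 Å, and longer ones suggest flexibility, model error, or other conformations in the sample.

Her report should note that matching elution supports a tetramer without proving its conformation unchanged, and that a contact yielding no links may still exist.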